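A cell biologist would naturally assume that a plant receptor rebuilt to recognise a new chemical ignores its original hormone. At high doses it still responds weakly, probably because the binding pocket keeps some affinity. Two supposedly independent switches then interfere.

Similarly, Pichia yeast that secrete a protein abundantly on methanol can stain just as darkly on colony blots without it. Probably a little protein escapes repression, collects on the membrane and saturates the stain. Both systems show appreciable activity where none was expected.

**Exercise**

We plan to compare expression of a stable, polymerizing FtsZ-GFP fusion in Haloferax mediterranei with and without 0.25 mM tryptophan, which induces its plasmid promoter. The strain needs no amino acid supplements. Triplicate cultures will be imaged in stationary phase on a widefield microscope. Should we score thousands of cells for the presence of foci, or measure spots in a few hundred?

**Solution**

The comparison assumes a silent state, although slight activity can trigger a sensitive score. Promoter leak would correspond to the receptor's lingering response, and spot detection to the saturated stain. Faint and brilliant cells would count equally, hiding induction.

Measure the spots. In stationary H. volcanii, tagged FtsZ1 forms foci about equally often in both conditions. However, uninduced spots are multiple, small and around tenfold dimmer, and clear within about 12 hours of regrowth. Continuous induction yields single, bright, lasting foci, probably aggregates.

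For H. mediterranei this is only a suspicion. Test it by recording spot number, size and intensity at identical, unsaturated settings, including plasmid-free cells. Repeat 6, 12 and 18 hours after dilution. Spots due to leak should fade. If bright single foci remain, cut the dose or duration of induction.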